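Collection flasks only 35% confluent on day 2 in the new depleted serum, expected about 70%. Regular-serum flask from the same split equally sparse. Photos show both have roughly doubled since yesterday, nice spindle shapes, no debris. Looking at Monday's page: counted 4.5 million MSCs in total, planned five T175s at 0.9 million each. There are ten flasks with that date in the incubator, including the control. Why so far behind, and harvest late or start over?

It looks as though the cells went into ten flasks instead of five. That gives 0.45 million each, about 2,600 per cm², and half the planned density matches 35% instead of 70%. The equally sparse control, healthy shapes and daily doubling all say the cells and serum are fine. To confirm, check Monday's resuspension volume and the volume added per flask, and that all ten came from that split.

Keep them and harvest late. They are only one doubling behind, so expect about 70% tomorrow, or the day after if they slow a little. If 70% was your cue to start collecting, wash and change the medium then, and keep your usual collection window and volume. If you were collecting straight from plating, the medium will have had an extra day on the cells, so note that when comparing batches. Either way, count cells at harvest, report yield per cell, and shift the control by the same amount.

Check that you have enough depleted medium for the extra flasks. If it's short, carry on with the number you planned and freeze the spare cells. I'd only start over if this batch must match others exactly in seeding density, or if growth stalls over the next two days. Add the actual density and extra population doubling to Monday's page.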